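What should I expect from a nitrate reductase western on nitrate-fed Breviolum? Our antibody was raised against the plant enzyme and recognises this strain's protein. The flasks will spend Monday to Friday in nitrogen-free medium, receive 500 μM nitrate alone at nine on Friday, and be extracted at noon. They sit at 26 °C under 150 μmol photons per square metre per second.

A plant antibody might miss an algal protein, but yours is known to bind it.

A subtler risk lies in expecting plenty of an enzyme because its substrate is plentiful. Cells long accustomed to a nutrient can carry very little of the enzyme that handles it, probably because a small pool suffices. Symbiodiniaceae maintained on nitrate can therefore give blank lanes while assimilating normally.

That requires a steady supply, however. Your cells will have gone four days without nitrogen before getting three hours of nitrate in the light, which is just when the protein accumulates. Expect a clear band near 110 kDa. Extract at noon as planned, and quantify it as usual against cytochrome f.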